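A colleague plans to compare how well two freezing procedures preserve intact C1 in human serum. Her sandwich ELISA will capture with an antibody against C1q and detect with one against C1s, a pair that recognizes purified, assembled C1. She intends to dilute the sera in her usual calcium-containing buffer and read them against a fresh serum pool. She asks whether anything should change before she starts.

Her signal requires C1q and C1s to remain in one complex, and that takes calcium. EDTA becomes worth testing when the goal is the total amount of a subunit. One nanobody pair, for instance, misses serum C1r despite each member binding purified C1r/C1s tightly in calcium, and detects it once 5 mM EDTA is added to serum at 1:100. Here, though, EDTA would dismantle the very thing she wants to measure. She should keep her calcium-containing buffer and run the comparison as planned.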